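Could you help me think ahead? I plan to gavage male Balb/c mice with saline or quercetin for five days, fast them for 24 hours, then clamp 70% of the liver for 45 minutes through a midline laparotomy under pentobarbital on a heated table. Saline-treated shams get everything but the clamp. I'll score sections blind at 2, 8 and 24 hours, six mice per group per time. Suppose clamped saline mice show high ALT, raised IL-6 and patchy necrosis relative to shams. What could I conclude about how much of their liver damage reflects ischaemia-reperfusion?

A hepatocyte in either saline group reaches surgery after five days of gavage stress and a fast that has drained most of its glycogen. It then encounters pentobarbital, somewhat reduced perfusion and the stress signals of an open abdomen. Could these alone injure it? Surgery can raise IL-6 appreciably, and handling can release some ALT. However, sham ALT usually stays at roughly tens to low hundreds of units per litre, whereas effective clamping commonly gives high hundreds to thousands. Laparotomy alone rarely causes patchy necrosis. Since the shams share all these exposures, including the 45-minute wait, this background is already in the comparison.

The histories diverge when the clamp closes. Within minutes, a cell in the occluded lobes runs short of oxygen, loses ATP and begins to swell. The remaining lobes still carry portal blood, limiting gut congestion, while the heated table limits protective cooling. On release, returning oxygen drives mitochondrial oxidant production, and dying cells activate Kupffer cells. By 2 hours, enzymes are leaking and cytokines are rising. By 8 hours, neutrophils are accumulating, and by 24 hours necrosis is clearest, although ALT may be falling. The sampling times therefore capture the injury as it develops.

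The fast could alter the cell's tolerance, because it both removes glycolytic fuel and induces protective stress responses. That may change the severity substantially, but both groups are fasted, so it does not change what caused the difference between them.

The excess damage over time-matched shams can therefore be attributed to ischaemia-reperfusion. If shams show the expected low ALT and intact tissue in corresponding lobes, that means essentially all the necrosis and most of the ALT rise, with a somewhat larger surgical contribution to IL-6. The conclusion applies to ischaemia and reperfusion together in fasted mice, and provides a sound baseline for testing quercetin.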